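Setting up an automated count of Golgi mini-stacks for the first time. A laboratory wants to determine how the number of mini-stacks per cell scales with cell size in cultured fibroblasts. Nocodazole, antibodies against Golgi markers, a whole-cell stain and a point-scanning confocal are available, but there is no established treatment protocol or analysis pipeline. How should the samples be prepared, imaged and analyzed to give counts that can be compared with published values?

Disperse the Golgi fully, count puncta in 3D across whole cells, and validate against manual counts.

1. Plate fibroblasts sparsely on #1.5 coverslips. Treat with 10 µg/mL (33 µM) nocodazole for 3 hours at 37 °C, alongside a DMSO control. Run a 2, 3 and 4 hour pilot to confirm that counts plateau.
2. Fix in 4% formaldehyde for 15 minutes and permeabilize with 0.1% Triton X-100. Label GM130, a medial or trans marker, the whole cell and DNA.
3. Image with a 1.4 NA oil objective, a 1 Airy unit pinhole, roughly 70 nm pixels and 0.2 to 0.3 µm steps, avoiding saturation.
4. Segment cells with Cellpose, excluding mitotic, binucleate and cropped cells. Detect puncta with a 3D Laplacian of Gaussian filter, as in Fiji's TrackMate, starting at 0.5 µm diameter. Count GM130 spots with an adjacent second marker.
5. Stacks may stay paired after dispersal, lowering counts. Evidence is mixed, so check your fibroblasts by segmenting deconvolved puncta and looking for double-length, doubly bright ones. If present, count each object as length divided by single-stack length (start at 0.6 µm), rounded, minimum one. Confirm some by super-resolution.
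6. Check about ten cells of varied sizes by hand, then lock the settings. Watch for merging in small, crowded cells, which distorts scaling.
7. Measure at least 30 cells in each of three experiments, and fit count against volume and spread area on log-log axes.

Expect roughly hundreds per cell. Report raw puncta alongside any corrected count, since published values may be uncorrected. Match the comparison paper's cell type, treatment, marker and size measure, and also count projections if it did, since these merge overlapping stacks.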